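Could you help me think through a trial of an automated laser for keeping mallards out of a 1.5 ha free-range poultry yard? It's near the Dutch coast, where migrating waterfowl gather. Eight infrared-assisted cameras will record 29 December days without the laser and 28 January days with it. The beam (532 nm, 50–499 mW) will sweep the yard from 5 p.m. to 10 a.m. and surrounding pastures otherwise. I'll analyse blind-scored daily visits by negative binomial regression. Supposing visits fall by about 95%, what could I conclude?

My first thought is that the laser arrives with a change of month. To explain the result, though, mallard visits would have to fall twentyfold naturally. December and January are both midwinter, when mallards remain plentiful along the Dutch coast, so ordinary seasonal drift is very unlikely to do that. Even a natural halving would leave a 90% reduction. A hard freeze could move birds abruptly, but weather records and local counts would reveal it, and a sharp drop at switch-on would support the laser.

I also wonder whether ducks might merely become harder to see. A moving green spot should not hide nineteen visits in twenty from eight infrared-assisted cameras, provided they cover the yard reasonably well.

I would conclude that the laser very probably caused a large reduction in mallard visits to this yard, with 95% an approximate measure of its effect. That applies to the combined yard and pasture regime over four winter weeks, and does not establish lasting deterrence or reduced infection in the poultry. Since this is a class 3B beam, I would keep its path clear of people, roads and hens.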